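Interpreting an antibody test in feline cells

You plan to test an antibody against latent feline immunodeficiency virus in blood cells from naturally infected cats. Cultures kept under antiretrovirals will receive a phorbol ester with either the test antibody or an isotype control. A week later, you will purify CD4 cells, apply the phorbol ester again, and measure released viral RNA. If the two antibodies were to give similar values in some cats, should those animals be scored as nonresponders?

Check first whether a response could have been seen. In human HIV cultures, prior exposure to indolactam alone reduces re-induced RNA in some donors, plausibly by thinning out or desensitizing responsive cells. Phorbol esters also activate PKC, so a similar loss of signal in cat cells is worth allowing for. Two arms that both contain the activator cannot disclose it.

1. In each run, give replicate cultures from every cat vehicle, activator alone, activator with isotype, or activator with test antibody.

2. Re-induce all four with the same activator dose, and collect supernatants together.

3. Compare activator alone with vehicle. List every cat's antibody result according to whether this comparison shows a fall.

4. Apply the expected percentage reduction to the isotype value. Confirm that the result would be measurable and would stand out from well-to-well variation.

If step 4 fails, score a null as inconclusive and try a repeat with more cells or wells. If it passes, accept the comparison even where the baseline fell, and score similar values as no detectable added effect on inducible RNA under this protocol.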